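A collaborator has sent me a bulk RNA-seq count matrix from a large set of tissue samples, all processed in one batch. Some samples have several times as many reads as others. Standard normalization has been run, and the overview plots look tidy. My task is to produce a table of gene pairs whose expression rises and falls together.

I should test every normalized gene against log library size before correlating any pairs. Counts often do not scale proportionally with depth, so global normalization can leave or introduce trends that manufacture or mask co-expression. Neither one batch nor clean principal components rules this out.

For n samples, I expect about 95% of the Spearman coefficients within ±2/√n if nothing is wrong. Given an excess in either tail, I will adjust genes individually, for instance by taking residuals from regressing log expression on log library size. Any biology confounded with depth would be removed too, so I will check for that.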